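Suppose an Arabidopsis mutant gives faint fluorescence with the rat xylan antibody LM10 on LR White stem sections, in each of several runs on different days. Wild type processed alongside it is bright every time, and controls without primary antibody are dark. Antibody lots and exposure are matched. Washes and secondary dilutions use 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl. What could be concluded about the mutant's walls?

Start from what makes a section glow. The wall offers binding sites, primary antibody occupies some of them, and a fluorescent secondary reports the primary that remains. After background subtraction, and below saturation, we can write approximately:

Signal = accessible sites × labeling efficiency × imaging gain.

Matched exposure cancels the gain when mutant signal is divided by wild-type signal. The ratio then reflects accessible sites, provided labeling efficiency is similar across slides.

That assumption is unsafe when Arabidopsis LR White sections are washed in 500 mM NaCl, because LM and JIM antibodies then bind less consistently. Here the buffer holds 100 mM, a level at which LM10 gives interpretable labeling. The bright wild type shows that each run worked, and the faintness follows the genotype from day to day. Efficiency can therefore be treated as shared, leaving the sites to explain the difference.

Those sites could be scarce or masked, or the walls could be thinner, so the conclusion concerns accessibility rather than total xylan. Accept the result and report that the mutant has fewer accessible LM10 binding sites.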